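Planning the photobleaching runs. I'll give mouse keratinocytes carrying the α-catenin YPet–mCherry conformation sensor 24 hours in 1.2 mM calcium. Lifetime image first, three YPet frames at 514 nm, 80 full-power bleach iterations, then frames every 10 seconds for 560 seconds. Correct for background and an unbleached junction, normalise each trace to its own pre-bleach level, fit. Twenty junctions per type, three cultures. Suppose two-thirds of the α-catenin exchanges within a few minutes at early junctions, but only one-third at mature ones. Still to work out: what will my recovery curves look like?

Both curves should drop sharply at the bleach, climb over the next few minutes and level off below the pre-bleach value. Early junctions should regain about two-thirds of the lost signal, and mature junctions about one-third.

Because I'm normalising to the pre-bleach level, the plateau also depends on bleach depth. If the first post-bleach value is 0.2, early junctions will approach 0.2 + (2/3 × 0.8), or about 0.73, and mature ones will approach about 0.47. I'll calculate the mobile fraction as (plateau − post-bleach)/(1 − post-bleach), which should return about 0.67 and 0.33.

The half-times need not differ, since the size of the exchanging pool sets the height of recovery and its turnover rate sets the speed. For a half-time of roughly one minute, 10-second frames will resolve the rise and 560 seconds will comfortably reach the plateau. The unrecovered portion represents α-catenin that stays put over those nine minutes or so.

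Could FRET within the sensor distort the comparison? YPet is partly quenched by mCherry, possibly to different degrees at the two junction types. However, a steady brightness factor cancels when each junction is divided by its own starting value. The strong 514 nm pulse may also bleach some mCherry and brighten surviving donors, but few donors survive a deep bleach, and their signal is already included in the post-bleach value. To erase a twofold difference in recovery, the exchanging and stable pools would need very different brightnesses, well beyond the modest shifts expected from this kind of sensor.

Background subtraction and the unbleached junction take care of fading during acquisition. With twenty junctions per type, summarised by culture, I expect two clearly separated mean curves, with the early junctions recovering about twice as much as the mature ones.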